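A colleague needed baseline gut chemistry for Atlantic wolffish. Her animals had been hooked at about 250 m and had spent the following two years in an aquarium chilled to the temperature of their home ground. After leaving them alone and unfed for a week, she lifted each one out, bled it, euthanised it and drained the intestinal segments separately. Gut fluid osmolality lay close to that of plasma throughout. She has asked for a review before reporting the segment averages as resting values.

Intestinal fluid reflects both the work of the gut wall and whatever has recently entered the lumen. In a fish just reeled up from depth, that can include seawater, apparently driven in during the haul. The front of the intestine then becomes rich in NaCl and poor in Mg²⁺, and the contrast with the rear is easily mistaken for absorption. Resting values in that case must come from animals allowed to recover at habitat temperature.

These wolffish made their ascent two years before dissection. Any water taken in then is long gone, and lifting them from an aquarium involves no comparable dragging. The agreement between gut fluid and plasma is also what one expects of a resting fish.

She should go ahead with her averages and compare segments using an analysis that allows for repeated samples from each individual. No further holding or extra group is called for. Her methods should give the aquarium temperature and the length of the fast, and say that the values apply at surface pressure.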